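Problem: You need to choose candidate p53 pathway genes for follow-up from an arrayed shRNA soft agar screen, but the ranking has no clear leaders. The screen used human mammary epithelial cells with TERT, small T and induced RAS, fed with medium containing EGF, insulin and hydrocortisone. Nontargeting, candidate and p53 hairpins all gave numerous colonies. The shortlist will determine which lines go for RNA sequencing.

Counts like these can arise when constant supplements let p53-intact cells form colonies, burying real hits in background. Postpone the shortlist. Wash and replate cells with RAS inducer, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay for three days. Then restore all three, continue induction and regular feeding, and count at about three weeks. This timing comes from one cell system, so first compare it with continuous supplementation using nontargeting and p53 hairpins. Rescreen and rank candidates only once those controls separate clearly.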